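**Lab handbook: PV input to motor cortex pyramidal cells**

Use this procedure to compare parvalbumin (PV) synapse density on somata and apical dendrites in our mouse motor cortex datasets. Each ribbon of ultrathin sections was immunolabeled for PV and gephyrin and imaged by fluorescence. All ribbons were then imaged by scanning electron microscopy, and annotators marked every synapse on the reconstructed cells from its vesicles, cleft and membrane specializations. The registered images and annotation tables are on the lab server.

Compartment comparisons become skewed when a synapse must show gephyrin to be counted, since somatic PV synapses fail that test more often than dendritic ones. Our tables were built from ultrastructure, so gephyrin played no part in admission. Count from them directly, with no extra staining or marker correction.

1. Check registration against landmarks such as nuclei and vessels, because misalignment can assign PV signal to the wrong bouton.
2. Select annotated symmetric synapses whose boutons are PV-positive in consecutive sections. Repeated signal distinguishes labeling from stray specks.
3. Assign each synapse to soma or apical dendrite using one boundary rule, so that cells are comparable.
4. Have a second annotator review a sample from both compartments, since obliquely cut synapses are easy to overlook.
5. Divide each count by the reconstructed membrane area, because the compartments differ in size.
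6. Divide somatic density by dendritic density for each cell, then summarize by mouse, as cells from one animal are not independent.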